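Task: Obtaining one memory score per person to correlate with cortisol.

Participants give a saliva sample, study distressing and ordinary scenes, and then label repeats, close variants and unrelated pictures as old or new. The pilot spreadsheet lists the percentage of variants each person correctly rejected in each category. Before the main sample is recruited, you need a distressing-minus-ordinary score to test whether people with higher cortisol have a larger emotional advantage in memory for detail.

Add a "similar" response before collecting more data. For each person and category, calculate P(similar | variant) − P(similar | unrelated picture). Subtract the ordinary score from the distressing score, and correlate that difference with cortisol.

Do not count "new" as success. People give that answer both when they spot a change and when the original never comes to mind, so a correlation with rejections could reflect forgetting. Scores based on "new" and "similar" can rank the categories oppositely, reversing the apparent emotional advantage. Rescoring the two-button pilot cannot recover the distinction.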